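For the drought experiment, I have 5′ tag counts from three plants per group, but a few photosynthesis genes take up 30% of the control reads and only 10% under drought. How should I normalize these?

Use TMM in edgeR or the median-of-ratios method in DESeq2, starting from raw counts. Both estimate scaling from the bulk of genes, so they cope well with a few dominant ones. Plain counts per million would mislead you, because the remaining genes go from 70% to 90% of the reads and would appear about 1.3-fold induced without changing at all.

I would sum tags per gene or promoter, using UMI counts if you have them, and remove rRNA and organelle-encoded reads. In edgeR, run filterByExpr, calcNormFactors and the quasi-likelihood test. Do not correct for gene length, since each transcript contributes one tag. Keep the nuclear photosynthesis genes in the analysis, as their drop is probably real biology.

Then check that the MA plot centres on zero for most genes and that the plants group sensibly on an MDS plot. You can also recalculate the scaling without the dominant genes, which should barely alter the fold changes. If the plot bends with abundance, look at library quality before changing methods.

These methods assume that most genes are unchanged, so they cannot detect an overall fall in mRNA per cell under drought. If that matters, add spike-ins at extraction next time, relative to DNA content or dry mass, because drought changes fresh weight. For finding which genes respond relative to the rest, your present data are fine.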